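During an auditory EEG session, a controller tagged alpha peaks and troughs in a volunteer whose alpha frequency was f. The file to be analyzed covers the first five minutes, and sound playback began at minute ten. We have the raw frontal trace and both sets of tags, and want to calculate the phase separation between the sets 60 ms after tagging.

Write the filtered analytic signal as z(t) = ±A exp(i2πft) + E(t), where E is evoked activity. Opposite phases can falsely converge when a zero-phase filter spreads a large E backward. This file ends before playback began, so E = 0. Both vectors therefore rotate equally and should stay about 180° apart.

The standard calculation applies. Filter forward and backward from 0.75f to 1.25f, take the Hilbert angle 60 ms after each tag, avoiding the file's edges, and subtract the two sets' circular means.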